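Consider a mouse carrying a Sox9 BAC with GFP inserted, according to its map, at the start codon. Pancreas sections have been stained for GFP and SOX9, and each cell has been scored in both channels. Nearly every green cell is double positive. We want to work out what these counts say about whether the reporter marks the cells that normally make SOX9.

Antibodies report epitopes, so signal = native protein + recognized reporter + background. If the construct retains an in-frame SOX9 fragment that the antibody binds, every green cell supplies its own signal. Overlap then approaches 100% even where native protein is absent.

The counts therefore show fidelity only if the middle term is zero. Look for normally nuclear staining that follows GFP into the cytoplasm, using nontransgenic tissue for comparison. Sequence the junction, translate it, and stain cells expressing any predicted fusion. If they react, validate against RNA unique to the native transcript.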